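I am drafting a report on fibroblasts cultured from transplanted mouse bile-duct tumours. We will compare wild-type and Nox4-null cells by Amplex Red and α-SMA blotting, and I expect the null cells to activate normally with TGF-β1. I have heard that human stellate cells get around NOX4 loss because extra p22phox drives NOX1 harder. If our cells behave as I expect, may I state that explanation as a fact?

No, because the p22phox explanation is only a possibility even in human stellate cells. There, NOX1 sustains activation without rising in expression, and both oxidases must be depleted in hTERT-HSC and LX2. Increased p22phox and higher basal H₂O₂ are known only in pooled CRISPR-edited hTERT-HSC. The extra subunit may boost NOX1, but ordinary NOX1 activity might suffice, with adaptation, off-target editing or slower clearance explaining the baseline.

Fibroblast activation does survive NOX4 loss in transplanted mouse bile-duct tumours, but that does not identify NOX1 as the cause. Results also differ from lab to lab, so check your cultures this way.

1. Expose both genotypes to vehicle or 2 ng/mL TGF-β1. Run Amplex Red at 24 hours, and measure α-SMA and collagen I at 48.
2. Compare absolute rates, calculated as H₂O₂ / (mg protein × hours). Dividing by each genotype's vehicle would hide an elevated baseline.
3. Survey the remaining oxidases and their partners, including p22phox, by RT-qPCR and immunoblot. An unchanged oxidase is still a candidate.
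4. If you wish, screen with 2.5 µM diphenyleneiodonium. It hits other flavoproteins too, so monitor viability and follow up genetically.
5. Do the decisive experiment by transiently silencing Nox1, or another detected candidate, beside scrambled siRNA in both genotypes. Verify protein loss and repeat the measurements.
6. Confirm with separate and combined knockdowns in wild-type cells and a second line.

You can claim redundancy if the combined loss impairs induction and neither single loss does. Peroxide that stays high points to another source, and independence is worth considering only when induction continues at low H₂O₂.

None of these steps establishes that p22phox is responsible. For now, write that another oxidase may sustain activation, credit NOX1 only if your knockdown supports it, and present p22phox as a hypothesis.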